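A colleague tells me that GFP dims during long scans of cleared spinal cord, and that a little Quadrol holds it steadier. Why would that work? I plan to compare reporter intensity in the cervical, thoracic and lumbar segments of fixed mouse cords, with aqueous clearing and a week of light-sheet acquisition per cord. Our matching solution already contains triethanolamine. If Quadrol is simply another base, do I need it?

Yes, you do. Quadrol, or EDTP, visibly reduces GFP fading in this preparation, but nobody knows how. An effect of pH is one possibility that has yet to be demonstrated. Whatever the explanation, it helps even when triethanolamine is already present.

Without it, the segment you scan last will come out dimmer, and you might report that as lower expression. With it, the signal looks level through roughly a week of acquisition.

Delipidate the cords, then match them in 22.5% sucrose, 22.5% antipyrine, 25% urea and 10% triethanolamine with 1% EDTP, measuring everything by weight. Cast them in 2% agarose dissolved in that complete mixture. Confirm the refractive index and cord dimensions under those conditions, and use modest laser power, as bleaching is only slowed.

EDTP also raises GFP brightness by around 40% within an hour in cleared mouse brain slices, which is a reason to avoid pooling intensities from treated and untreated specimens. Put every cord in this comparison into the 1% EDTP medium.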